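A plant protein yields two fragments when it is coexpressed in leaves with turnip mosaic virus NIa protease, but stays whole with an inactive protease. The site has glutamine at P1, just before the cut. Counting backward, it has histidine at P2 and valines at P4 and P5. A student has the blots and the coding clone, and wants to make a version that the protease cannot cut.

**1. Why might replacing the glutamine with alanine fall short?**

The protease strongly prefers valine at P4 and a small residue at P1′, just after the cut, but sometimes tolerates an unusual P1. Move the cut one residue upstream, and the old P5 valine becomes P4, histidine becomes P1, and the introduced alanine becomes P1′. The mutation may therefore create a new site.

**2. How should the student choose the substitutions?**

She should write out the mutant from P8 to P3′ and slide the cut one or two residues each way, flagging any register with valine at P4 and alanine, serine, glycine or threonine at P1′. Here the upstream register fits, so she should change both P2 and P1 to alanine, then rescan.

**3. What would demonstrate resistance?**

She should tag both ends and test wild-type, single and double mutants against active and inactive protease. Fragments must be absent, since full-length protein can survive partial cleavage. Testing matters because the remedy rests on one protein, and the shifted cut has not been mapped.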